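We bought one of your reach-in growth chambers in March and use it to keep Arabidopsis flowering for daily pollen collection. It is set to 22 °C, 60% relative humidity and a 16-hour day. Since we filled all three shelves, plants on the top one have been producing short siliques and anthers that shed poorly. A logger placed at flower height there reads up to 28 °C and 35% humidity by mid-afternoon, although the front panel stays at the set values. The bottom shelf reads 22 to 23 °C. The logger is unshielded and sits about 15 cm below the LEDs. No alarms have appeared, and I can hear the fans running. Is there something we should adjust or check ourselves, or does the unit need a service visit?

This sounds like restricted airflow from the full shelves, which you can probably fix yourselves. The panel reports conditions at the control sensor, so a local hot spot may not trigger an alarm. Your unshielded logger may read high under the LEDs, but poor shedding and short siliques suggest real heat stress.

First, move your pollen plants to a lower shelf. Shade the logger with a ventilated white or foil shield and record for a day at the same position. If it then reads near 22 °C, radiant heating is the main problem, so increase lamp clearance to about 30 cm or dim to 120 to 150 µmol/m²/s at flower height.

If it stays warm, clear the internal vents, leave about 5 cm between trays and walls, and remove roughly a third of the trays. Check that the external vents are clear and clean the condenser filter as the manual describes. Then log for another two days, aiming for shelves within about 2 °C of each other. Humidity should improve as the temperature falls.

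Please book a visit if the top remains above 24 °C or its airflow feels noticeably weaker, since one fan can fail while the others remain audible. Send us the serial number and logs. Allow one to two weeks for good pollen to return, as developing buds may already be damaged.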